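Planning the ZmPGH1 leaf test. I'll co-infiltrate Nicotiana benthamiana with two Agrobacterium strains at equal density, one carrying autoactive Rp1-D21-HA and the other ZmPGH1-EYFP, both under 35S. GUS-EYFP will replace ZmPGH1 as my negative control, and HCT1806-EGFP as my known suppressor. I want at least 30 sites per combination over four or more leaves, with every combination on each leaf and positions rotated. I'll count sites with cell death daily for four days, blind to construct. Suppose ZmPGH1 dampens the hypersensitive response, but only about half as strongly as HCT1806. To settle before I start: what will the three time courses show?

Agrobacterium delivers both constructs to the infiltrated patch, where Rp1-D21 accumulates over the first day or two and triggers cell death without a pathogen signal. A suppressor delays that collapse or prevents it at some sites, so daily counts give a cumulative curve that rises later and more slowly.

Could adding a second construct simply reduce Rp1-D21 expression and look like suppression? The GUS-EYFP sites receive the same bacterial load and a second 35S-driven fusion, so dilution and competition for expression are shared by the control. ZmPGH1 would have to lower Rp1-D21 specifically, which would be a mechanism for the dampening I am assuming and would leave the predicted order unchanged. Having every combination on each leaf, with positions rotated, also balances differences in leaf age and position.

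I therefore expect three ordered curves, with the timings as rough estimates. All should be near zero on day 1. GUS-EYFP should rise first, at around day 2, with most or all sites dead by days 3 to 4. HCT1806 should stay lowest, with relatively few sites dead. ZmPGH1 should run between them, with later onset and fewer dead sites than GUS-EYFP, but more than HCT1806. Its separation from GUS-EYFP should be clearest around days 2 to 3 and may narrow by day 4 as delayed sites collapse. That intermediate curve is what I will read as partial suppression.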